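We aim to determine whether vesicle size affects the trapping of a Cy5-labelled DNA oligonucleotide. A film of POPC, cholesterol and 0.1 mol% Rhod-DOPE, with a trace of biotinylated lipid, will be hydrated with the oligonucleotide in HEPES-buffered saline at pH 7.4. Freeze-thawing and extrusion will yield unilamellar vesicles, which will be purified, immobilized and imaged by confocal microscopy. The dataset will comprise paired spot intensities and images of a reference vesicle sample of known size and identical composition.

The conventional analysis takes rhodamine brightness as membrane area, and its weakness is that it fails if dye fills the particle. That is the expectation for Rhod-DOPE premixed into ionizable-lipid nanoparticles, where cationic lipid probably carries the anionic dye into the core during acidic assembly. Our vesicles contain no ionizable or cationic lipid, and each is a single bilayer around water. The dye resides in that bilayer, so we will use the conventional analysis.

After subtracting background and correcting channel bleed-through, we will calculate each radius as r = r₀√(I/I₀). Here I is the integrated rhodamine intensity, and r₀ and I₀ are the reference radius and intensity at the same microscope settings.

Relative internal DNA concentration will be Cy5 intensity divided by lumen volume, calculated from the radius less the bilayer thickness. We will plot this concentration against radius and report the proportion of empty vesicles separately for each size bin. If trapping is independent of size, concentration will be constant, while the raw Cy5/rhodamine ratio will rise roughly in proportion to radius.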